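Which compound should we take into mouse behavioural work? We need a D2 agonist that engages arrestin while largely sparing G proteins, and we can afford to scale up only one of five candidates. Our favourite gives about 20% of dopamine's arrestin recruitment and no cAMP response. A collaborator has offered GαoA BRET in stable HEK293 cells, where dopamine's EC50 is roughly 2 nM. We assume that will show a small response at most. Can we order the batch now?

Hold the order until you have compared the candidates' transduction coefficients against dopamine's, and expect your favourite to reach 95-100% of dopamine's maximum at GαoA. D2 can couple so efficiently to this protein that very weak agonists saturate the sensor, even when cAMP shows nothing. Your data therefore do not establish G protein sparing, and a full GαoA curve would not establish G protein bias.

1. Measure dopamine's potency at GαoA, at Gαi1 and in recruitment. A GαoA EC50 tens of times lower than the recruitment value points to heavy amplification.
2. Run every candidate up to about 10 µM, leaving the fitted maximum free. Expect weak agonists to shift less in potency between assays than dopamine does.
3. Include aripiprazole. Results from different labs are mixed, and this weak partial agonist tests your own system. If it equals dopamine, those plateaus cannot rank efficacy.
4. Rank efficacy with Gαi1 or arrestin. Use one read time throughout, because binding kinetics can imitate bias. Keep GRK2 levels consistent, because extra GRK2 boosts arrestin recruitment.
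5. Fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists.
6. Subtract dopamine's log(τ/KA) from each candidate's to get Δlog(τ/KA). Then subtract the G protein value from the arrestin value. Only a result significantly above zero supports arrestin bias. An undetectable response leaves bias unquantified.
7. Make that comparison for both GαoA and Gαi1, since apparent bias may vanish with a second G protein.

Scale up a candidate whose preference survives both comparisons, accepting that none may qualify. Lower receptor expression or native tissue can restore partial responses, so check G protein activity in a relevant preparation before attributing behaviour to arrestin.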